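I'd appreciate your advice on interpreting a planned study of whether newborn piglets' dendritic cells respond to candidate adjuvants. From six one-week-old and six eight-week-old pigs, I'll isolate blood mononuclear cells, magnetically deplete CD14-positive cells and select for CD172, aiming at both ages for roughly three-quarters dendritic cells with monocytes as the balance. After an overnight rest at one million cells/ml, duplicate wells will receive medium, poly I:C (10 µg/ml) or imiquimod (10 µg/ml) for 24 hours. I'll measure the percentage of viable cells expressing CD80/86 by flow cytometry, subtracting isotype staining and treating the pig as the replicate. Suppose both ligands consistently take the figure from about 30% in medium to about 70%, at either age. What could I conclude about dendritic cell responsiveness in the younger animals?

You could conclude that blood dendritic cells from one-week-old piglets upregulate CD80/86 when these preparations are exposed to either ligand, with an overall response similar to that at eight weeks.

The monocytes could respond too, but there are too few to explain the result. If they make up about a quarter of the viable cells, even a switch from all negative to all positive would add only 25 percentage points, and you would be seeing 40. Put another way, dendritic cells could be at most about 40% positive in medium and must be at least about 60% positive after stimulation. Those figures assume the most extreme monocyte contribution, so the true dendritic cell increase is probably larger. Consistency across six pigs per age makes the finding convincing.

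The conclusion applies to this costimulatory marker at these doses and 24 hours, and includes any activation through cytokines released within the culture. On that measure, the newborns' cells are already responsive, and both ligands are reasonable candidates to take forward.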